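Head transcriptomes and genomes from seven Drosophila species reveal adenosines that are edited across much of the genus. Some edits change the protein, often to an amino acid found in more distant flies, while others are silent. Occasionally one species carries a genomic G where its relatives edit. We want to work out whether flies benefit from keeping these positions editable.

A site that restores an ancestral residue once tolerated G. Both repair and useful editing predict this, so sorting by ancestry cannot separate them. Their predictions about subsequent substitutions do differ.

Suppose editability has no value, so each site prefers A or G. Assume weakly edited sites (below 5%) prefer A. Their recoding-to-synonymous ratio, Nw/Sw, then reflects how much unwanted recoding escapes selection.

Stronger unwanted editing should be purged at least as efficiently. Given S synonymous and N recoding sites above 10%, at most NA = S × Nw/Sw recoding sites therefore prefer A. The remaining NG = N − NA should become G at least neutrally. With background nonsynonymous and synonymous A-to-G rates RN and RS, the minimum expectation along one lineage is NA × RN + NG × RS.

Because substitution erases editing, identify ancestral sites from two other species, at least one descending from that ancestor. A shortfall beyond simulated sampling error supports adaptation collectively.

This outcome is not established in flies, and cephalopod results conflict for unresolved reasons. Check yours by changing species sampling, then the ancestral editing criterion.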